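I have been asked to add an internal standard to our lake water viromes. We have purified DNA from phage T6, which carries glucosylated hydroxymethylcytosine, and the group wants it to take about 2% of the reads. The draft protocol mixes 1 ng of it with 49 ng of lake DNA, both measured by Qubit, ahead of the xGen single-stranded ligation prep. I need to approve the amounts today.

What matters most is whether that nanogram is really a nanogram. T6 has the same kind of modification as T4, whose DNA Qubit seems to under-read about threefold. I cannot count on the prep to discard the surplus. Multiple displacement amplification would lose nearly all of it, but our ligation chemistry keeps it fairly well, so the spike could land at two to three and a half times the target.

I will weight each Qubit mass by a correction k and divide by the weighted total. Taking 3 for T6, and assuming 1 for the lake DNA, gives 3 / (3 + 49), or nearly 6%. About a third of a nanogram by Qubit should come closer to 2%.

That 3 is borrowed from thin evidence on T4, and T6's sugars differ, so I need my own value. I will remove RNA and free nucleotides, which inflate absorbance, then divide T6's absorbance-to-Qubit concentration ratio by that of clean lambda DNA. After dividing the spike by that k, I will run a pilot library, since some recovery penalty may remain.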